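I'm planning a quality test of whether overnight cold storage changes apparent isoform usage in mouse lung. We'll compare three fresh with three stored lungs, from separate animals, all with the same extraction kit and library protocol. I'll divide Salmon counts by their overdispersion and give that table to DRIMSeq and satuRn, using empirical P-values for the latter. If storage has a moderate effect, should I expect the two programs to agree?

Kit differences often spoil such comparisons, but you are using one throughout.

You are, however, assuming that a single correction puts two methods on an equal footing. Its value depends on each method's model, and it cannot be relied on to remove their separate weaknesses.

Expect disagreement. DRIMSeq tends to call too many false positives with or without division, while satuRn will probably call nothing at three per group. Division can also degrade satuRn's ranking, probably through its uneven effect on isoform proportions and gene totals. Trusting DRIMSeq could exaggerate the damage, while requiring agreement could lead you to approve a harmful storage step.

If you retain satuRn, feed it raw estimated counts. The tools that profit from division are edgeR, limma and DEXSeq, and I would base your decision on edgeR's rewritten diffSplice, in version 4.6 or later. Divide, filter, normalise, fit with glmQLFit, and test the storage coefficient. At three to five replicates it should detect far more than satuRn while controlling false discoveries. Other labs have had mixed results, so verify that the P-value histogram is level away from zero, and retest several hits by RT-qPCR in new lungs.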